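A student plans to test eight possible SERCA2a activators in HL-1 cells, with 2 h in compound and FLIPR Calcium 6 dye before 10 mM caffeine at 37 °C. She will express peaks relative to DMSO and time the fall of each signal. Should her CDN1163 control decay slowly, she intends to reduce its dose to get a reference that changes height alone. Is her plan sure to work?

**1. What should she expect from CDN1163?**

Under these conditions it raises the peak and prolongs the signal. Half-decay grows gradually with dose, from a few seconds to almost a minute, so a taller control peak doesn't mean that only height has changed.

**2. Which parts of her plan can she rely on?**

Her scoring works for dose-response curves. She should take peak minus baseline and divide by the mean of that quantity in 0.1% DMSO wells. Timing the fall from the peak to halfway back to baseline will distinguish compounds that mainly add height from those that also add duration. Reducing the control dose is the right first attempt, but it may not succeed, because a dose low enough to decay normally might no longer raise the peak.

**3. How should she decide?**

She should put vehicle and 1, 3, 10 and 50 µM CDN1163 on one plate and record for 3 min after caffeine. If a dose lifts the peak with half-decay close to vehicle, she can adopt it as her reference. Otherwise, she uses CDN1163 only to show that the plate responds. Either way, she scores her eight compounds against DMSO.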